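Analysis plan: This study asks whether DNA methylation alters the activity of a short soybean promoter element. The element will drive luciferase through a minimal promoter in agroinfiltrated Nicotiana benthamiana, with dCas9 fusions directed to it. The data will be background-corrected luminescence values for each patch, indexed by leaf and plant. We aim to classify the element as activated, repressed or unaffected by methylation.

A quick verdict of "unaffected" from a methyltransferase alone could be false, because the host may methylate the incoming reporter and mask the entire response. We will therefore include targeted demethylation by dCas9-TET1.

Central and terminal guides will be delivered and analyzed separately, since editing appears local. For each leaf, we will compute R = (targeting/scrambled with active TET1) ÷ (targeting/scrambled with dead TET1). We will test log R against zero with plants as replicates. R below one indicates activation by methylation, and R above one indicates repression. Active and dead methyltransferase will be compared likewise, with the interpretation reversed.

Comparable shifts with dead enzyme or dCas9 alone will be flagged as binding artifacts. Minimal-promoter and methylation-independent controls must remain unresponsive.

Because host methylation is not firmly established and no typical effect size is known, we will bisulfite sequence scrambled and targeted reporters. Nulls without a methylation change will be reported as inconclusive. A saturated baseline will move gain-of-methylation testing to methylation-free Saccharomyces cerevisiae, where a negative will not establish insensitivity in soybean.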